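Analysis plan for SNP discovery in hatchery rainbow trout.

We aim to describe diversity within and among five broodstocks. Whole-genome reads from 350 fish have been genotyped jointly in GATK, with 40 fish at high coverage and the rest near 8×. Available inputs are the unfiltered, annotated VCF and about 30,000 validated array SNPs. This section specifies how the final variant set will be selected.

The customary first choice would be to run variant quality score recalibration (VQSR) with every validated marker. However, real SNPs in duplicated regions can be poorly measured by our reads. They would distort training, and retaining 99.9% of them would pull the threshold down among the artifacts.

We will therefore screen the markers on their annotations in our own VCF. After reviewing the distributions, we will exclude any with QD < 2, FS > 60, MQ < 40 or SOR > 3 and report the number left. These alone will serve as training and truth, at prior 13. The full raw callset will be modelled on DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff and filtered at 99.9% sensitivity.

Because evidence for this procedure is narrow, we will compare it with hard filtering and unscreened VQSR, omitting SNPs that all three retain. The benchmark will comprise hard-filtered, fully called SNPs with a minor allele count of at least two in the high-coverage fish. Less distinct principal component clusters or faster linkage disequilibrium decay will prompt a stricter tranche.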